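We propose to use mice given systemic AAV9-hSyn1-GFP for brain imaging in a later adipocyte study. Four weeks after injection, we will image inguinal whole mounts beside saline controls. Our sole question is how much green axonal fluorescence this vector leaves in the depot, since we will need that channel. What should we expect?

**Review.** A supposedly universal label invites undercounting if its escapers belong in the answer. Similarly, many interneurons inexplicably escape receptor deletion by Htr3A-Cre, weakening the apparent effect.

Here hSyn1 can miss tyrosine hydroxylase-positive and CGRP-positive axons despite widespread synapsin, even with anti-GFP. A nerve census would need counterstains and preferably EF1α, which labels both with less background than CAG.

But the applicants want the vector's fluorescence itself. A missed axon contributes none, and is correctly scored as none. I expect few green axons, although labs' results vary, and the proposed imaging is exactly the check required. Proceed unchanged.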